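Staged enzyme reactions are meant to turn a linear peptide into the ring compound lactazole, one modification at a time. Taking the dehydration stage to completion before closing the ring sounds thorough, yet the main product then lacks one water too many. A site that normally escapes probably gets time to react.

The general point is that forcing a step can redirect material. A shortage of the intended product need not mean a shortage of reaction.

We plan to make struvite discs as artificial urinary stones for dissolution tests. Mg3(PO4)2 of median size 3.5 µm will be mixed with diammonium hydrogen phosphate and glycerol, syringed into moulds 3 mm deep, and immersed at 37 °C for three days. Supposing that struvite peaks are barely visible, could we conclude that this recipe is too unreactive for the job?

Milling is the step taken to an extreme here, and the alternative product is dittmarite, with one crystal water to struvite's six. The resemblance to the peptide is only in the pattern, so changing the order of addition is not the cure. Fines probably restrict water entry, even in small pieces. They give about the same conversion as coarse powder but almost no struvite, and calling that unreactivity would discard a recipe that can make far more.

1. Remake the discs with powder near 13 µm, keeping the salt and glycerol contents unchanged.
2. Quantify struvite, dittmarite, newberyite and residual Mg3(PO4)2 in both batches by Rietveld refinement at three and seven days.
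3. Divide each weight fraction by its molar mass. Calculate conversion as P/(P + 3R), where P is total moles of products and R is moles of residual powder. Expect roughly a third for both at three days.
4. Keep the coarse powder for maximum struvite. If syringing is difficult, replace only about a quarter with 3–4 µm fines.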